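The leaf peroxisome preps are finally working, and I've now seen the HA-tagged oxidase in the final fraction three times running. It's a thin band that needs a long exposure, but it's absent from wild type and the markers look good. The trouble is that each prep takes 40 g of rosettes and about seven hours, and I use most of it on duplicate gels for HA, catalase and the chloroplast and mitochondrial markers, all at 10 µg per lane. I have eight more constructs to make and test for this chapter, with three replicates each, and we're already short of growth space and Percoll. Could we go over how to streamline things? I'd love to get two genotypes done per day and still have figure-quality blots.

I'd stop doing full preps on everything. Eight constructs in triplicate is 24 preps and nearly a kilogram of rosettes, so screen first and reserve gradients for the constructs whose conclusions depend on purity.

The easiest saving is on the marker blots. Try a dilution series of an existing prep, expecting roughly 0.5 to 1 µg to suffice for catalase. Keep the contamination markers at a loading where a diluted total extract still gives a signal, so that blank lanes mean something. Cut membranes by size or use two-colour detection where loadings match, and drop the duplicate gels, since your independent preps provide the replication. Spend some of the saving on HA, because a tagged protein can be scarce in peroxisomes even when import works. Try 10, 20 and 30 µg, and state the different loadings in the legend. Narrow wells, overnight primary at 4 °C and a more sensitive substrate should also give a better HA band.

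That should let you try about 20 g of tissue on proportionally smaller gradients. Keep the tissue-to-buffer ratio, layer concentrations and g force the same, and use narrower tubes to preserve layer depth. Validate this once with the oxidase line, comparing against a saved full-scale sample. Go down to 10 to 15 g only if the gradient band is easy to collect and yields enough for the HA lane.

For the new constructs, blot total extracts from eight to ten independent lines and choose good expressers, though a strong band there doesn't guarantee one in peroxisomes. Then test crude organelle pellets from 2 to 5 g by protease protection, without rejecting a construct on faint HA alone. If the question is simply targeting, fluorescent fusions in protoplasts are quicker still.

Two genotypes a day is realistic if they share spins. Make buffers and label tubes the day before, homogenise back to back, and keep everything cold. Pair each construct with its control where possible, and alternate the processing order. Freeze single-use aliquots and run the blots together later, but do protection assays fresh. Sow weekly so that plants reach the same age without all needing space at once.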